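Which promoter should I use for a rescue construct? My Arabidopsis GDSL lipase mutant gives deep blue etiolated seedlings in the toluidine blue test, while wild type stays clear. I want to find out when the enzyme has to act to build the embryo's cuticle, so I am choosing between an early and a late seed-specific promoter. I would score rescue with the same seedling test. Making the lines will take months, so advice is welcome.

The usual shortcut is to treat etiolated seedlings as a readout of the embryonic cuticle, but they can leak even when the embryos stained normally. Your barrier may fail only after germination, leaving no embryonic leak for either construct to rescue. Check that before cloning.

Tag newly opened flowers on mutant and wild type, plus a known leaky-embryo mutant if you have one. Harvest when embryos occupy the whole seed but have yet to dry, using a stained wild-type time course to find the day. Make sure your mutant has caught up developmentally. This is the critical part, since normal embryos only begin keeping dye out at about mid torpedo, long after the cuticle appears complete.

Ease out plenty of embryos, throw away any you nick, and put the others in small baskets. Give them one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 and five generous tap-water rinses. Wild type should be mostly unstained.

If your mutant embryos are clearly leakier, even just half of them, try both promoters and score rescue in embryos. If they resemble wild type, reframe the question around seedling barrier failure and include a promoter active after germination.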